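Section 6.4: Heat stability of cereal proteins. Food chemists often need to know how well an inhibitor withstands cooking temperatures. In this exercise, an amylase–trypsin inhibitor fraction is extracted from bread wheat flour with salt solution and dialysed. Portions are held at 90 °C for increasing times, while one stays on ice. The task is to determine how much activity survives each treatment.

Use α-amylase inhibition. Single recombinant subunits made in human cells or Pichia can inhibit neither amylase nor trypsin even when fresh, so they may need another readout. This fraction comes from flour and contains the native inhibitors with their natural partners, so the standard assay applies.

Preincubate dilutions of each portion with salivary α-amylase, add starch, and measure reducing sugar release against buffer controls and no-enzyme blanks. Find the concentration giving half inhibition, the IC50. The percentage of activity surviving is 100 × IC50(unheated) / IC50(heated).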